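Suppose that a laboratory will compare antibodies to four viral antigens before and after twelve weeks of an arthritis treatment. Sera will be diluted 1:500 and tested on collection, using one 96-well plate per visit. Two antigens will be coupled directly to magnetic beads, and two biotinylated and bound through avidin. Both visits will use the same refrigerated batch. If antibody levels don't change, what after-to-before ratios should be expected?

The comparison uses one preparation at two very different ages. Decay and rearrangement carry on in stored material, and cooling may merely slow them, so sharing a batch doesn't guarantee sharing a reagent. Veterinary immunologists face this with cattle blood, whose neutrophils are already dying after a working day in the refrigerator.

Here the perishable component is the antigen, and the timescale is weeks. Robust antigens may give ratios near one. Less stable ones, particularly if biotinylated, are liable to drift, probably because the protein changes. Their ratios may lie above or below one, depending on the antigen. Since every treated sample meets old beads, the shift would be credited to the drug.

The laboratory should instead freeze single-use aliquots at −80°C immediately after coupling and blocking. Both types of bead tolerate one freeze-thaw in ordinary storage buffer, with no glycerol. At 500 beads per well and 25% excess, each plate needs 60,000 per region. After 24 hours, a thawed set and a refrigerated set should give overlapping curves on triplicate dilutions of positive serum. Frozen shelf life, taken as six months, rests on practice rather than formal testing, so each visit's plate should carry freshly thawed control serum and use beads thawed that day.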